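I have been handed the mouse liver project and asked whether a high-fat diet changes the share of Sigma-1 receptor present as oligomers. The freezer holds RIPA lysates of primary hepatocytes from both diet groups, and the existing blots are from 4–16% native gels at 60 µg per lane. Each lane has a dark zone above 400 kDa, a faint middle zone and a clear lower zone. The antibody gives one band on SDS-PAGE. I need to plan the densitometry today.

What catches my eye is that dark top zone in heavily loaded RIPA lysate. It is probably background, and the clean denaturing blot cannot reassure me, because native gels present different epitopes and complexes. If I count it, I will inflate the oligomer share and flatten any diet effect.

My first job is to run knockout hepatocyte lysate beside wild type on a native gel. I will accept only zones that vanish in the knockout. I will load both 25 and 60 µg, expecting the top to weaken at 25 µg, although fading alone proves nothing. I will also give live hepatocytes 2 µM BD-1047 for three hours. This antagonist should move signal from the lower zone into the middle.

If those controls agree, I will measure the middle oligomers (O) and lower protomers (P) and compare O/(O+P) between diets, leaving the top out entirely. Support for these assignments comes from just one cell line, antibody and buffer, so my liver controls get the final say. My numbers will describe only what survives extraction.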